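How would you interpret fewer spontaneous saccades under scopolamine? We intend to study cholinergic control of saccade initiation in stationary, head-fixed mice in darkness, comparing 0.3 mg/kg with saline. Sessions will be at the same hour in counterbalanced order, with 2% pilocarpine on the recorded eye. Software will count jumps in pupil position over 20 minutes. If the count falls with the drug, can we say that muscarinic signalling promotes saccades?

Best answer: People will ask about habituation across sessions, but your counterbalancing takes care of that.

The weak point is that the intervention acts on the same target as the agent that makes events detectable. Whenever an experiment disarms its own detection aid, fewer events get recorded, whether or not fewer occur.

You can follow a mouse's pupil in the dark because pilocarpine constricts it through muscarinic receptors. Systemic scopolamine reaches those receptors as well as the brain's, so the pupil stays large and the tracker is liable to lose it. Saccades during the gaps go uncounted. You could therefore get your predicted fall with no change in the animal's behaviour, and the conclusion wouldn't follow.

Stronger pilocarpine or carbachol would still be competing with the blocker. Go after the adrenergic drive that widens the pupil, using brimonidine 0.2%/timolol 0.5% together with pilocarpine. Support for this comes from practical experience, and the schedule needs piloting: try 1–2 μL with the injection, give pilocarpine after five minutes, and wait another 15 before recording. Express saccades per minute of valid tracking. Brimonidine can sedate, so check alertness against pilocarpine alone in saline-injected mice. Then run the experiment with both drops in every session, on saline days as well as drug days.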